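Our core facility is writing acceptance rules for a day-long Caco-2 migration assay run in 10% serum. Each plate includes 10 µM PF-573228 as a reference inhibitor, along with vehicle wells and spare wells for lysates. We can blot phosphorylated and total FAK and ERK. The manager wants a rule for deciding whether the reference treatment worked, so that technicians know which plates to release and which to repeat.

Each phospho-ERK band arises from many activating inputs opposed by phosphatases, whereas pY397 arises mainly from FAK phosphorylating itself. Inhibiting FAK therefore predicts lower pY397 without fixing ERK's direction. In Caco-2 cells, phospho-ERK can climb within an hour and remain elevated a day later despite slower migration. Requiring it to fall would reject good plates.

Base release on reduced pY397, calculated as (phospho/total FAK with drug) / (phospho/total FAK with time-matched vehicle). Because ERK falls or holds steady in some other systems, establish your own pattern at 1 and 24 hours using two-sided tests.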